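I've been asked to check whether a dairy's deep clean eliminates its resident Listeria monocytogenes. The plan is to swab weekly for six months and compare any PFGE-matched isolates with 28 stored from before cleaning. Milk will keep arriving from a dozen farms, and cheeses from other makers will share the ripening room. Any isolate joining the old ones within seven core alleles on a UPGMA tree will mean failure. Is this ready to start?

The test equates looking like the old population with descending from it, while the door stays open to its relatives. Those are different things. Descent is marked by the few changes that all members share, but a distance also counts every change peculiar to one sample. A diverse population can easily span more differences than separate it from a newcomer.

The milk or the guest cheeses could bring in another branch of this lineage, closer to some stored isolates than they are to each other. The cutoff and UPGMA could both call it a survivor. I'd condemn a successful clean and overlook the way it got in.

Swabbing can start, but I'll rewrite the criterion: evidence of survival means falling within the pre-cleaning clade. I'll use neighbor joining on summary or assembly-based calls, because it lets branches change at different rates. The root will be an isolate of the same sequence type with another pattern, and I'll include PFGE matches from incoming goods and unconnected dairies to test the boundary. Only a handful of loci may define it, so even a near-identical isolate must be confirmed by whole-genome MLST or SNPs before I report that the clean failed.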